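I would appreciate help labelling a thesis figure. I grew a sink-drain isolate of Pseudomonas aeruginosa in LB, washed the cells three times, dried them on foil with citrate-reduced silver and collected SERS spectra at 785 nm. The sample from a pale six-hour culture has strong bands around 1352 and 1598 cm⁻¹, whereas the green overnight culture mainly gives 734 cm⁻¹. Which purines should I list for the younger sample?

Test for pyocyanin before listing any. Drying apparently frees the cells' contents, so this secreted pigment can dominate despite washing. Its signal can peak in late exponential phase and fade while the broth is green.

Compare your full spectra with pyocyanin and nucleobase standards on your colloid. Repeat at 3, 6 and 24 hours on three days, adjusting each harvest to optical density 0.3. Measure the filtered final wash and supernatant from undried cells mixed with colloid. Bands confined to dried cells support release. The evidence is limited and isolates differ, so verify your own timing.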